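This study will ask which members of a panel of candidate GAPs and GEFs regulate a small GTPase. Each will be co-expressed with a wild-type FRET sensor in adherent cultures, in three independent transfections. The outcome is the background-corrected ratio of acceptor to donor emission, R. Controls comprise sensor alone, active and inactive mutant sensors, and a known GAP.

GAP effects will be measured in cells that remain attached, because trypsinization alone can reduce a nearly fully active sensor to baseline and conceal them. Since this is established only for overexpressed TC10 in HEK293T cells, we will first calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, both attached and detached, using identically prepared mutants. Values near one permit GAP detection. Negative GAP results will be considered uninformative if the value is near zero or the known GAP fails. If detachment lowers the baseline, GEFs will be screened for increased R in trypsinized cells.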